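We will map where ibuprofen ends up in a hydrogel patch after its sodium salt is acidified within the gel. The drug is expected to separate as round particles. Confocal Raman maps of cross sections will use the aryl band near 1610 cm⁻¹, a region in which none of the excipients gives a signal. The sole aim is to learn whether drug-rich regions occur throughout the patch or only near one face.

The analysis will use the single aryl band. That band becomes unreliable when used to assign physical form: in (S)-ibuprofen, it lies at 1614 cm⁻¹ in both the melt and a dried crystalline precipitate. Round particles can also contain crystals, so a claim of amorphous drug would require full spectra and separate evidence about order.

Our question concerns only location. Liquid and crystalline drug both contribute in this region, while the excipients do not, so a signal identifies drug in either state.

We will remove cosmic ray spikes, subtract a local baseline, and integrate from 1595 to 1630 cm⁻¹, a window wide enough to accommodate small shifts between forms. A drug-free patch measured with the same settings will set the detection threshold at its mean integrated signal plus three standard deviations. We will map several sections from face to face and plot both band area and the fraction of positive pixels against depth.

The maps will be labeled "ibuprofen", and we will judge its distribution directly from those depth profiles.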